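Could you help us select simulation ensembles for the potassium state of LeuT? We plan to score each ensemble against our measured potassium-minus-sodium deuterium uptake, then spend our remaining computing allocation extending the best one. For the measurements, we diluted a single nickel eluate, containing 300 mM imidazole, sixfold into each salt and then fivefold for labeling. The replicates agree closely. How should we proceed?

Validate the scoring target first. Your protein equilibrated in 50 mM imidazole and labeled in 10 mM. If that perturbs only one state, subtraction retains the effect, and you would reward simulations for matching it. Close replicates cannot exclude this, and existing evidence is too narrow to predict it for LeuT.

Gel-filter into each salt with constant detergent and lipids, verify binding, and remeasure both states with and without those imidazole levels at matched pH. Score against the imidazole-free differences. Reuse old values only where add-back leaves the difference unchanged within error.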